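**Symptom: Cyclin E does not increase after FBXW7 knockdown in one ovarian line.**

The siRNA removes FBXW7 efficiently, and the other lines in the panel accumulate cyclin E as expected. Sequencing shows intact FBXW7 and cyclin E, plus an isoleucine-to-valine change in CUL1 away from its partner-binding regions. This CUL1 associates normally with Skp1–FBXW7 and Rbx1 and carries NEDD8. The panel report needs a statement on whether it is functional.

**Explanation:** Knockdown cannot disable a pathway that is already inactive. A chemically modest cullin change may hinder substrate capture despite normal complex formation. This is thinly documented, and extending it from CUL3 to CUL1 requires testing.

**Remedy:** Deplete CUL1 itself across the panel and see whether this line again fails to respond. Then compare FBXW7 pulldowns from cells given empty vector or matched amounts of either CUL1 form, using short proteasome inhibition to level cyclin E inputs. Less cyclin E per FBXW7 with the variant indicates impaired recruitment. Withhold "functional" until both tests are resolved.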